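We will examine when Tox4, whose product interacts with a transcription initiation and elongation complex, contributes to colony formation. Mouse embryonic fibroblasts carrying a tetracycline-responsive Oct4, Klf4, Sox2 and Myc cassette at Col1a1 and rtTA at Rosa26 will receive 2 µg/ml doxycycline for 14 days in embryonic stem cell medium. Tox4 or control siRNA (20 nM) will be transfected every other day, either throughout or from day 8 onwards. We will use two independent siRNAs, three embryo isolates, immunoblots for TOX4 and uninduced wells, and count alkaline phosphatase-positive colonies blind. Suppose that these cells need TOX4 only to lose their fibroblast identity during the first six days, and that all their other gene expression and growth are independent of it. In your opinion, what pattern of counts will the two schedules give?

I'll line up each schedule with the period when TOX4 is needed. Transfection from the start should lower the protein within roughly one to three days, covering much of the six-day window. Transfection from day 8 begins after that window has closed, when cells that have shed their fibroblast identity no longer need it.

Could knockdown simply weaken doxycycline-driven expression? A protein associated with transcription machinery might do that, and the uninduced wells would not reveal it. Control siRNA would not cancel it either, since only the depleted cells would receive less of the four factors. Here, though, all other gene expression and growth are stipulated to be independent of TOX4, which includes rtTA and the cassette. That mechanism therefore contributes nothing to this prediction, although early cassette transcript measurements would help establish the assumption in real cells.

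The schedules also differ in handling, with about seven transfections against three. Lipid toxicity could lower counts in the longer schedule, but control siRNA on the same schedule shares that burden, so it should largely cancel in each comparison. Toxicity specific to one sequence would not cancel, but is unlikely to recur with both siRNAs. Dense late colonies may also transfect less well, but under this assumption even complete late depletion would have no effect.

I expect markedly fewer alkaline phosphatase-positive colonies with either Tox4 siRNA given throughout, and about the same number as the matched control when treatment starts on day 8. The continuous treatment will probably leave some colonies, because depletion takes time and some cells escape it. Uninduced wells should give essentially none, and the pattern should hold across the three isolates even if their absolute efficiencies differ.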